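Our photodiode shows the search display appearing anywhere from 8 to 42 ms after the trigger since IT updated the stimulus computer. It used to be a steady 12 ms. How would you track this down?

I'd suspect the update broke synchronisation between your software and the screen refresh, since a 34 ms spread is about two frames at 60 Hz. Record 200 flashes from a minimal script and plot the delays. Clusters a frame apart suggest buffering or dropped frames, while a smear suggests the trigger isn't locked to the flip. Retest after each change:

- Check whether refresh rate, resolution or scaling was reset. Turn vsync on, and triple buffering and variable refresh off.
- Use exclusive fullscreen on one monitor with overlays disabled, since desktop compositing can add frames.
- Send the trigger on the flip, using win.callOnFlip in PsychoPy or immediately after Screen('Flip') in Psychtoolbox.
- If only the full experiment jitters, preload the images, select the high-performance power plan and pause background scans.

If none of that works, ask IT to roll back the graphics driver, then hold updates during data collection. Any steady delay is fine, provided you measure and correct for it.

Sessions recorded since the update can be rescued by moving each event marker to its photodiode onset, if you saved that channel. Otherwise, correct for the average delay. Broad, late mean amplitudes should survive, but early peaks will be smeared.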